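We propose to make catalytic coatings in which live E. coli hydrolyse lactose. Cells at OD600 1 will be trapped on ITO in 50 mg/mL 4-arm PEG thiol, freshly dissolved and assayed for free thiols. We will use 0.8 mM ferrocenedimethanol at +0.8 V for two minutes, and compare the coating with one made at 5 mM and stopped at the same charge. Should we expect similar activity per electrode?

Review. Air-oxidized polymer would be the usual concern, but your fresh, assayed solution covers that.

My concern is that the two coatings receive the same total at very different rates, in the presence of a possible second consumer. A competing demand can swallow nearly all of a small supply while leaving a surplus from a large one. Microscopists meet something similar when a scarce tagged splicing factor fails to gather at damaged DNA, probably because it is tied up in splicing, whereas a more abundant one gathers visibly.

Here the competing demand probably comes from your bacteria, which would reduce the mediator and let it carry current again without forming crosslinks. Expect far less activity at 0.8 mM, which you could mistake for poor catalysis when the cells have simply rinsed away.

Matching charge does not match gel below about 2 mM, even at OD600 1. Please make 5 mM the working condition, starting with 60 s for about 60 µm. Confirm thickness and trapped cell numbers by confocal imaging before comparing activities.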